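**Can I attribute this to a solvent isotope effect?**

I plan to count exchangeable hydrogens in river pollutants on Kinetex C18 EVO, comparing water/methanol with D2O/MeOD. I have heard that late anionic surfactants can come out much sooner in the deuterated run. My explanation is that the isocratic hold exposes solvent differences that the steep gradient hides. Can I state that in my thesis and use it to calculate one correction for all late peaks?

No, offer it only as a possibility. The behavior itself is real: on that column, long-tailed anionic surfactants can leave the hold up to about 10 min early and bunch into sharper peaks near the gradient's end. However, ionic impurities in the deuterated solvents could also account for it. A single correction would fail anyway, because some compounds early in the hold stay put. Measure dodecylbenzenesulfonate in both eluents with each MeOD lot. If it shifts, start by extending late acquisition and matching windows back to about 2 min before the gradient finishes.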